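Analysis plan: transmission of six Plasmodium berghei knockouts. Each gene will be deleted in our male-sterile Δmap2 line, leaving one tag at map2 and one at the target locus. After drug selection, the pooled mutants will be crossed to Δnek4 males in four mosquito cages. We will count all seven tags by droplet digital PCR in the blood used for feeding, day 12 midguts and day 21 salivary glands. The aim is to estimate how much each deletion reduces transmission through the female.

Every mutant carries one copy of each of its two tags, so inheritance predicts that the background supplies half of all copies, whichever instrument counts them. This requires the background deletion to be neutral after fertilization, which a known male role and healthy blood growth cannot establish.

We will therefore pilot the cross through to glands, calculating for each cage and stage:

Share = background copies / (background copies + all target copies).

Blood replicates will define normal scatter. With Δmap2, we expect a steady 50% there, but lower, erratic values in oocysts and sporozoites, possibly from defective sporozoite development. Evidence for this is limited, so the pilot must establish its size here. If the share falls or scatters, we will rebuild in Δhap2, the preferred background, and repeat the pilot.

Only then will we divide each target's mosquito frequency by its blood frequency, using target copies alone as the total. Including a shrinking background would inflate every target. Excluding it cannot remove genetic interactions, so hits will need confirmation as clonal single knockouts.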